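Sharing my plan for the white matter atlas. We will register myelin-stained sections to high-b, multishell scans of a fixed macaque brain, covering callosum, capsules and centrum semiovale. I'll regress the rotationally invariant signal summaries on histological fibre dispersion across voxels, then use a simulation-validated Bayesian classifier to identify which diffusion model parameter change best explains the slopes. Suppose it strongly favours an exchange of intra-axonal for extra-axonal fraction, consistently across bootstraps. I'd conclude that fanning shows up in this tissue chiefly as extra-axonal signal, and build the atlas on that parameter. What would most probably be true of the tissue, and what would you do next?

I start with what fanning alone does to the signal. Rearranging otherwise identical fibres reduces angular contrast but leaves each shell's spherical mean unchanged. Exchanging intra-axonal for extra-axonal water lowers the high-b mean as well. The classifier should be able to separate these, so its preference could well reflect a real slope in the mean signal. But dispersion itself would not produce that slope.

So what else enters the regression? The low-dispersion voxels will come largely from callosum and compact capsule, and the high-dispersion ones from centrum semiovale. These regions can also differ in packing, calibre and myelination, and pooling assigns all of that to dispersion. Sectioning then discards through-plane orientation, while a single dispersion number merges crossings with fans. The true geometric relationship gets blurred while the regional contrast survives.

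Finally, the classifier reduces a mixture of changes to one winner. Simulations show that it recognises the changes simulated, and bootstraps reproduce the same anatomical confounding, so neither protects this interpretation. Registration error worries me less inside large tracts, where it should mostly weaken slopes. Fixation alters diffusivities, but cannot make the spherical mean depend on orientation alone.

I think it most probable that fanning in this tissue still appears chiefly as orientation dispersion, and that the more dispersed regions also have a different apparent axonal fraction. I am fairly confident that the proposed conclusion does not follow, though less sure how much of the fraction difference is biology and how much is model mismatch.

How can I hold packing fixed? Regressing on dispersion alone silently assumes that density does not vary with it. If dispersed voxels contain less myelin, the slope inherits a fall in spherical mean, the very feature that makes a fraction exchange win. That could happen within a tract too, so I need density voxel by voxel, and your sections already supply it.

I would compute myelin stained area fraction and inspect its correlation with dispersion. Then I would regress each shell's mean and anisotropy on both centred measures together, with an intercept, adding cell stain metrics if you have them. Bootstrap that joint fit and give the classifier each adjusted set of slopes separately.

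I expect dispersion now to map to orientation dispersion, and myelin density to intra-axonal fraction. Check that the adjusted dispersion effect leaves the mean essentially flat in every shell, since the classifier names a winner even when nothing fits. Choose the atlas parameter only after that refit.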